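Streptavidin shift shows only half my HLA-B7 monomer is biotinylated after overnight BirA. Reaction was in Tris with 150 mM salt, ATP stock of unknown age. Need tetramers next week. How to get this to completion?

I'd rerun the reaction on the same monomer with fresh ATP and low salt. Old ATP is the first suspect, and 150 mM NaCl also inhibits BirA. First, check that your gel had at least a twofold molar excess of streptavidin, with no boiling after mixing, since too little mimics incomplete labeling.

Exchange into 10 to 20 mM Tris, pH 8, with little or no NaCl, aiming for about 40 µM monomer (roughly 2 mg/ml). Add 10 mM fresh, neutralized ATP, 10 mM magnesium acetate, 100 µM biotin and fresh BirA at about 1:50 enzyme to monomer by moles. Include EDTA-free protease inhibitors and leave overnight at room temperature. Around 10 µM of your peptide helps protect a less stable complex.

Remove free biotin thoroughly by gel filtration, then repeat the shift. Leftover biotin blocks streptavidin, so it could also have lowered your first reading if you tested the crude reaction. Around 90% is plenty.

If it still stalls at half, suspect a clipped tag. Intact mass will show this, while a known good tagged protein run alongside will test the BirA. Clipped material needs a new refold, but you can still make next week's tetramers from this batch. Calculate streptavidin against the biotinylated fraction only, add it in ten portions to a final 1:4 ratio, and wash out unbound monomer on a 100 kDa concentrator.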